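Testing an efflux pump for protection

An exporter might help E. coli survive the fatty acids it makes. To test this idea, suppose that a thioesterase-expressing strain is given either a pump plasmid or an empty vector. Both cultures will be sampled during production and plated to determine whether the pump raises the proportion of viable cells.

The customary single count after overnight incubation omits any colony that has yet to appear. Some fatty-acid-producing strains have been reported to need about five days to show all their colonies, and a related strain only two. A delay is no verdict on the pump, because slow producers include both much better survivors and equally poor ones.

Plate on antibiotic-free LB, incubate for one night at 37°C, and recount at room temperature until both totals plateau. Credit the pump with protection only if it raises the final number of colonies per cell plated.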